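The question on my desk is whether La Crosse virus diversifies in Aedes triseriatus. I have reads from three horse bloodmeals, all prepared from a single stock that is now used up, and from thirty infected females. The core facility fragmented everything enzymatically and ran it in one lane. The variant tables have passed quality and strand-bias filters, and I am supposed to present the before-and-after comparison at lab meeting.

Those filters would miss guanine damaged in blood before copying, and the resulting G>U calls could inflate my baseline enough to conceal diversification. I need all twelve substitution rates side by side for meals and females, each calculated as mismatch counts over depth at the source base, with C>A kept separate from G>U. Oxidation remains a tentative explanation, so I will act only if meals show extra rare, scattered G>U. Then I will use an unaffected batch or, lacking one, mask G>U across the affected frequency range in every sample and present diversity both ways.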